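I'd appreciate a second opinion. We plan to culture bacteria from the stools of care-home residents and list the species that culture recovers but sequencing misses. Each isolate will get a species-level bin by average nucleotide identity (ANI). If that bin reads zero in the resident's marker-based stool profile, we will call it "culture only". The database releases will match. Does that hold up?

It needs one more step. Even with matching releases, a profiler can systematically call members of one bin by another bin's name. Your list could therefore include organisms that sequencing detected perfectly well. Evidence on this is sparse and gives no rate, so find out what happens to your own genomes.

Treat best hits above 94% identity and 30% alignment as tentative. From every bin, draw perhaps three to five genomes at random and generate artificial reads at tenfold depth, both untested starting values. Do likewise for each genome below the cutoff. Feed them individually through your unchanged stool pipeline.

Leave matching names alone, and rename a bin when all its tested members come back under one other name. Split verdicts call for a contamination check and individual decisions after profiling all members. Below-cutoff genomes take the profiler's name, or are dropped if it offers none. An ANI-labelled isolate invisible in its own reads has unknown abundance.

How much this will improve your list isn't known. Even so, call an isolate "culture only" only after looking for it under the name your profiler gives it.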